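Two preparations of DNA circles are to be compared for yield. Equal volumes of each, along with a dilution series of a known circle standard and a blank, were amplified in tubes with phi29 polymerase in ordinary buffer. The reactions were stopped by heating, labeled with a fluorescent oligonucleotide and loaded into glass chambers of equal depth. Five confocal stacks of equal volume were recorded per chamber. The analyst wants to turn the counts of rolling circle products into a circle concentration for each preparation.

Count the products as usual and read the concentrations from the standard curve, leaving the buffer unchanged. The reasoning follows from how each spot is made.

1. A primed circle is copied into one long strand of repeats. That strand binds many fluorescent oligonucleotides and appears as one object, provided it stays coiled.

2. This condition fails when products grow tethered to streptavidin-coated glass in ordinary buffer. They spread into dim, uneven shapes that are missed or split, which is why that format needs 15% PEG 4000 during amplification. These products grew in tubes, where they coiled freely in solution, so that cause is absent. PEG has no apparent benefit in solution, though the evidence is preliminary. Parallel tubes with and without it would test this.

3. Let C be the circle concentration in a preparation, D its total dilution factor before imaging, V the volume of a stack, and e the fraction of circles giving a detected product. A stack then contains, on average, e × C × V / D detected products.

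4. Add the background b, measured as the blank's mean count. The expected count is m = b + e × C × V / D.

5. For standards and samples handled alike, e, V and D are shared and combine into one constant, k. This gives m − b = k × C.

6. Fit the blank-corrected standard counts against concentration to obtain k. Confirm that the log-log slope is near one, and exclude concentrations at which neighboring objects merge.

7. Average the five stacks for each preparation and calculate C = (m − b) / k. For preparations of equal total volume, the yield ratio is (m₁ − b) / (m₂ − b), because k cancels.

8. Counting N objects in total carries a relative sampling error of about 1/√N. Replicate reactions are needed to include pipetting and amplification variability.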